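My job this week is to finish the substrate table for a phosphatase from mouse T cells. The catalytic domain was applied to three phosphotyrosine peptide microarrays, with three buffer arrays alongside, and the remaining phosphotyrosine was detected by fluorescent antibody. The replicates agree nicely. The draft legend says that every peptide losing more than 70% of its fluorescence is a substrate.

I can't keep that legend yet. Enzyme stuck to a peptide could block the antibody, or a contaminant could alter the peptide, and either would replicate nicely.

First I'll compare buffer, active enzyme and an equal concentration of catalytic mutant, scoring well-stained spots as 1 − (treated/buffer). The mutant might even give more hits. I won't simply subtract them, since a cysteine mutant can trap real substrates. Adding 100 µM orthovanadate, or separately 600 µM soluble phosphopeptide, should preserve signal, but both can also prevent binding, so neither rules out masking.

For that I'll probe with an antibody against the phosphatase. I'll also strip treated and buffer slides before phosphotyrosine staining, using 6 M then 3 M urea for 20 minutes each, followed by water. If a spot comes back, it was covered.

What will convince me is product. I'll react soluble top hits, a random non-hit and a known substrate, quench timed samples with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC. Until then, the table lists candidates.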